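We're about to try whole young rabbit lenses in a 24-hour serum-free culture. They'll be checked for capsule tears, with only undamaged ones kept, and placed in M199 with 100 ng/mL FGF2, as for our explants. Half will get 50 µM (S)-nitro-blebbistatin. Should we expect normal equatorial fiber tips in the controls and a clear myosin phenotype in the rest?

Dissection injury is what most people would ask about, but your screening for tears deals with that.

I'm less comfortable with carrying standard concentrations into a new preparation. What it takes to elicit a response in one setting may exceed what another needs or tolerates, so both the baseline and the treatment can acquire effects of overdosing.

Going by mouse lenses, I suspect that your controls will have compressed tips and too few lamellipodia, which could conceal the drug's action. Meanwhile, toxicity in the treated group could be misread as a myosin phenotype. Neither is established in rabbits.

In mice, about 1 ng/mL FGF2 maintains intact lenses, and just 5–25 ng/mL oversuppresses protrusions and tightens packing. Nitro-blebbistatin is effective there at 40 µM, but fibers look abnormal at 50. Start by comparing 0, 0.5, 1 and 5 ng/mL FGF2 against freshly fixed rabbit lenses, aligned at the fulcrum. In the medium that matches best, titrate the inhibitor, including 40 µM and lower. Choose a dose that shortens fibers and displaces nuclei apically without otherwise making them look damaged.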